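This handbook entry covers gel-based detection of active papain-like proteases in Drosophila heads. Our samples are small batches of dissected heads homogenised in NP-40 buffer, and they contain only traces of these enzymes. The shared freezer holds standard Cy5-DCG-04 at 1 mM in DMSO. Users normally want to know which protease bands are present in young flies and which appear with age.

Most bands in such extracts can be nonspecific when the probe retains its ethyl ester, so simple dilution is not enough.

1. Mix 1 µl stock, 8 µl water and 1 µl of 100 mM NaOH to generate the free acid, which can label more selectively.
2. Wait one hour and use it promptly, because longer exposure risks damaging the probe.
3. Label at 1 µM and pH 5.5, with E-64-pretreated controls, because only competed bands count.
4. Include unhydrolysed probe on your first gel, since the benefit needs confirming in flies.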